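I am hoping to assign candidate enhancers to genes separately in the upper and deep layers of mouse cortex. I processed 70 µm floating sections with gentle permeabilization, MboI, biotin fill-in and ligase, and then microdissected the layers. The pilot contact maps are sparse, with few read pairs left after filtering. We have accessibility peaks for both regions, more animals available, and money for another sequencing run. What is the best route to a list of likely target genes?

Most people would first buy more reads, but sequencing cannot recover junctions that never formed. Your 70 µm sections probably digested poorly, so repair the preparation before assigning targets.

Fix fresh blocks for 4 h at 17°C in 1% paraformaldehyde, quench with glycine, and section at 8–10 µm. With strength coming from fixation, you can drop the gentle treatment. Use 0.2% Tween-20 lysis buffer on ice for 20 min, 1.2% SDS at 65°C for 1 h, and 1% Triton X-100 at 37°C for 15 min. Digest overnight and fill in for 2 h, both at 37°C, then ligate for 8 h at 25°C.

This procedure suits cortex, although the thickness threshold derives from liver. Run thin and thicker sections side by side with MboI, and look for fragmentation that ligation reverses. Micrococcal nuclease cannot stand in for that test, because it tolerates thicker tissue.

Then gather around 3,000 nuclear profiles per layer sample for roughly 40 kb resolution. Shortlist genes sharing a domain with each peak, remembering that this resolution cannot separate closely spaced promoters.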